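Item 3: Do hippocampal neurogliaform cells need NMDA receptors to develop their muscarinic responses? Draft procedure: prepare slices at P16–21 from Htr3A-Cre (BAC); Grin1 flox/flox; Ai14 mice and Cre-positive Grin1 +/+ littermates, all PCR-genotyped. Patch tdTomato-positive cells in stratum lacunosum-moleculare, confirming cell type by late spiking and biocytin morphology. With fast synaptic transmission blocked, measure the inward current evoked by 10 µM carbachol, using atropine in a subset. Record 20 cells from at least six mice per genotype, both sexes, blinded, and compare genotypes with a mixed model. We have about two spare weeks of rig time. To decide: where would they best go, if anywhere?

Twenty cells per genotype can resolve a difference of about 0.9 standard deviations at 80% power, and somewhat less sensitively once cells are clustered within mice. Another two weeks might raise that to thirty cells, improving the limit to about 0.75. By comparison, if only half the labelled mutant cells have lost their NMDA receptors, the observed effect halves and the required sample roughly quadruples. The fraction truly lacking receptors could therefore matter much more than extra recordings.

That fraction is unmeasured. A cell turns red after one recombination event at a very accessible reporter locus, and a strong promoter then amplifies the signal. Losing NMDA receptors requires two events at Grin1, which may recombine less readily. Weak or transient Cre expression from a BAC transgene could suffice for the first and fail at the second. Existing receptors must also turn over, which takes days, an appreciable part of a developmental window of two to three weeks. PCR genotyping establishes which alleles were inherited, but says nothing about receptor loss in the patched cell. Unchanged carbachol responses could then mean either that the receptors are dispensable or that they were still present.

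The other risks are smaller. The driver labels several interneuron types, but late spiking and morphology identify the right one. Synaptic blockade removes fast network contributions, atropine establishes that the current is muscarinic, and Cre-positive littermates control for the transgene. None of these measures NMDA receptor function, and the blockers would conceal it.

The spare fortnight should go to measuring evoked NMDA-to-AMPA current ratios in labelled neurogliaform cells at or just before P16, using about fifteen mutant cells from several mice and a few littermate controls, with APV confirming the slow component at +40 mV. Finding no NMDA current in all fifteen would put the escaping fraction below roughly 20%, and the draft could then proceed unchanged. If substantial currents persist, the comparison should wait for more effective deletion, such as neonatal viral Cre.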